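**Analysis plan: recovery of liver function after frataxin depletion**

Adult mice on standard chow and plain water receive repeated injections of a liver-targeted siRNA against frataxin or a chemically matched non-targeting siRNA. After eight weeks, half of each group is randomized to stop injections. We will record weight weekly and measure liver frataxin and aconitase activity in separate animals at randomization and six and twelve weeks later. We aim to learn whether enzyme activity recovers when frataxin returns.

**Rationale.** Knockdown here comes from injected siRNA, so no animal receives doxycycline. That matters because doxycycline inhibits mitochondrial translation and may harm deficient mice while sparing controls. Where it drives knockdown, stopping it can produce a recovery that mimics protein rescue. Such experiments call for a knockdown-resistant transgene at near-normal levels under continued drug, with withdrawal as a comparison. Reports of that vulnerability conflict, and anyone using doxycycline should check it in independently depleted animals. Stopping our injections removes no such inhibitor, so we will use the ordinary stop-versus-continue comparison.

**Primary analysis.** We will model final aconitase activity using siRNA type, dosing status and their interaction, with the mouse as the unit. We will report the following contrast with its 95% confidence interval:

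(stopped − continued, frataxin siRNA) − (stopped − continued, control siRNA).

Weight will be analyzed with a mixed model for repeated measurements.

**Interpretation.** A positive contrast accompanied by returning liver frataxin will support recovery through the protein. If frataxin remains suppressed, we will treat absent recovery as inconclusive.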